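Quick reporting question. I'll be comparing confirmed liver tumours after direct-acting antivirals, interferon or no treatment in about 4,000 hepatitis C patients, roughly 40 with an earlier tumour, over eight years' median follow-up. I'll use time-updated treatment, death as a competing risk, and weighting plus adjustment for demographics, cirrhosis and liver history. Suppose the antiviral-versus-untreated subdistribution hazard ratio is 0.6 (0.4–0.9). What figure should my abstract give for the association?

Each analytical step can do something besides its intended job, starting with the decision to include patients with an earlier tumour. They make up about 1% of the cohort but will supply more than their share of events. As a rough estimate, they might contribute 10 to 20 recurrences among perhaps 150 to 250 tumours. Moving a ratio from 1 to 0.6 would require something like 40% of the expected events in the treated group to disappear, or a comparable excess among the untreated. These few patients would need to be concentrated in one group and largely escape the adjustment for liver history. Weighting could amplify an individual, but a modest shift is much likelier than a different conclusion. Excluding them is a reasonable secondary analysis, although it could nudge the upper confidence limit.

Time-updating treatment prevents the wait for therapy from being credited to the drug, while treating death as a competing event keeps those who died in the subdistribution risk set. Together, these choices mean that the ratio depends partly on mortality and on how treatment status is carried forward after death, and that it cannot be converted directly into cumulative risk. This limits the wording without calling for a different number. If antivirals reduce deaths, more treated patients remain able to develop tumours, which would tend to weaken an apparent benefit.

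The abstract should give the estimate as obtained: "Direct-acting antiviral treatment was associated with a lower subdistribution hazard of confirmed liver tumours than no treatment (adjusted subdistribution hazard ratio 0.6, 95% CI 0.4–0.9)," assuming that the interval is a 95% one. It should state that treatment was time-updated, death was a competing event, and the outcome included first and recurrent tumours. The figure represents a roughly 40% lower subdistribution hazard and should be described in those terms.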